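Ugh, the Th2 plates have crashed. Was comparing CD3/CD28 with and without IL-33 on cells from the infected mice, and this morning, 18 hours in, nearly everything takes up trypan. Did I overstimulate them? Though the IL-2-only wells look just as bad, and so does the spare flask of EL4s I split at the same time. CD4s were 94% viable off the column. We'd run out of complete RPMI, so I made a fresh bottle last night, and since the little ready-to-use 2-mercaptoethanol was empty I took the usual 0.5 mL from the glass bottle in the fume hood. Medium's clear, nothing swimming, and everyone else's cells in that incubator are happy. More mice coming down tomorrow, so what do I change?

It's almost certainly the 2-mercaptoethanol, since overstimulation wouldn't kill the IL-2-only wells or the EL4s. The ready-to-use stock is usually 55 mM, whereas the glass bottle will be neat, about 14.3 M. Assuming a 500 mL bottle of medium, you ended up with roughly 14 mM instead of 55 µM, or 260 times too much. A look at the label should settle it.

Send that medium and the cultures to chemical waste, and warn anyone who borrowed it. Any survivors won't give trustworthy data, so thaw new EL4s too.

Make fresh complete RPMI today, ideally with borrowed ready-to-use stock. Otherwise, in the fume hood, add 38 µL of neat 2-mercaptoethanol to 10 mL of PBS to make about 55 mM, filter-sterilise it, and use your usual 0.5 mL per 500 mL. Label it with the concentration and date, and keep it in the fridge.

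If you can get some healthy cells, put them in the new medium overnight beside a well in a colleague's working medium, and check viability before taking down the mice. In the unlikely event that only yours die, use the colleague's medium tomorrow and check your other supplements. Your CD3/CD28 and IL-33 doses can stay as planned.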